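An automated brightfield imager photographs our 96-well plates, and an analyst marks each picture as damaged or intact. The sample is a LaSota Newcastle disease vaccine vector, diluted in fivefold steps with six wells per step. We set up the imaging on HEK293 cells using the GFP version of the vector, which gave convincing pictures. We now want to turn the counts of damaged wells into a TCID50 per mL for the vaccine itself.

A well counts only if it becomes infected and then looks infected. Dilution governs the first event, while cells, medium and construct govern the second.

Let x be the log10 reciprocal of the last fully positive dilution, and d the log10 step. Interpolation places the midpoint half a step beyond x, plus one step times each later positive fraction. Let S sum the fractions, including the one at x. For an inoculum of V mL, this gives:

log10(TCID50/mL) = x + d(S − 0.5) − log10(V).

Every overlooked well therefore subtracts 0.699/6 log10 here, or about a quarter of the titer. A camera cannot record damage that never develops. On HEK293, a vaccine construct may merely round scattered cells even though its GFP counterpart reads well, and DF-1 may show nothing.

So image adherent Vero cells in serum-free VP-SFM with 1 µg/mL TPCK-trypsin on days 4 and 7. Count aggregates or monolayer disruption absent from trypsin-treated mocks. Evidence for this choice is narrow, so compare cells and media on triplicate plates with the vaccine itself.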